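Cell biologists who see green fluorescent protein's glow decay faster naturally infer that it is passing energy to a binding partner. But the drug dynasore has a brief glow of its own in that channel, and can mimic the interaction. An instrument sorts light by wavelength, with no knowledge of which molecule was responsible.

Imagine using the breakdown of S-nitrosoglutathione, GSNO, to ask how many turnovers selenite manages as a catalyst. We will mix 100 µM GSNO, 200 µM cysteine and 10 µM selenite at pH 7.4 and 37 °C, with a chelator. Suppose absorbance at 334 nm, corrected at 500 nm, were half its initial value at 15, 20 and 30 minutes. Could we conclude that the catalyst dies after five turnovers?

That inference gives all the remaining signal to one compound, yet any bystander sharing its wavelength can hold a reading up just as steadily. For the fluorescent protein, read GSNO, and for dynasore, read the reaction's secondary products. We would undercount turnovers and declare the catalyst dead without evidence. And whereas a troublesome drug can be replaced, these absorbers come from the very mixture we want to study.

Under these conditions, GSNO runs out in five or six minutes. Products then lift the absorbance to a plateau, despite the correction, and all three of our readings lie on it. Instead, scan every half minute from mixing. Use the fall to the minimum as a lower bound on consumption, and confirm the loss of GSNO's band. To learn whether the catalyst still works, add fresh GSNO with 1 mM cysteine and look for a second fall.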